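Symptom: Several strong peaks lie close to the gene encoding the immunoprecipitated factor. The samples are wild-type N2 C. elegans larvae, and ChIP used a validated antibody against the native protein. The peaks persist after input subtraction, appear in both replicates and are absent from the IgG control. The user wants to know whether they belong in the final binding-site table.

These worms are wild type, so they carry no added copies of the region. A cluster around the factor's gene is suspect when the factor comes from a fosmid or BAC that the control lacks. Reads from the clone then pile onto its source interval, whose peaks should be withheld unless independently supported. That cannot happen here. Keep these peaks under the same quality criteria as all others, and annotate them normally. They suggest autoregulation, although showing an effect on transcription requires expression data.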